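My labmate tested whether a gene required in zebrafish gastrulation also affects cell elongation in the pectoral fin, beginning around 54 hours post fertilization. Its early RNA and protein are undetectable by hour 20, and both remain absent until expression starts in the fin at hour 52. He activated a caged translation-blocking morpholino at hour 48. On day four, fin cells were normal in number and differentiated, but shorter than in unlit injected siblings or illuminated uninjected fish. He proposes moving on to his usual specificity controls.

His timing is sound. Uncaging can need nearly a day of lead when cells already contain the target protein, because blocking translation leaves that supply working until it decays. Here there was no protein to clear at hour 48, and the morpholino was free before the new transcripts appeared. It could block production from the start, so moving the exposure a day earlier would gain nothing. He should keep the schedule, read the shorter cells as evidence of a late role, and proceed with the specificity controls.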